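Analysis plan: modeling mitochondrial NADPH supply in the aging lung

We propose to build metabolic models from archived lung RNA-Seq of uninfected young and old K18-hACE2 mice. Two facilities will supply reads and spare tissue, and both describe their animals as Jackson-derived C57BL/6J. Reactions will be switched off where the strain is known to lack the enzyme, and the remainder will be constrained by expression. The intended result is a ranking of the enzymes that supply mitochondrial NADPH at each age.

A model built from the strain name could omit a major NADPH source in every animal. It would switch off NNT, although entire cohorts of these mice can express the Nnt exon that C57BL/6J lacks. We will therefore set this reaction mouse by mouse.

Using exons 2 and 9 of a full-length Nnt transcript, we will count read pairs with an exact 31-base match in either mate. Support for both exons indicates an intact allele, which we will confirm, with its zygosity, by DNA PCR. Ample exon 2 alone indicates homozygous deletion, provided the following quantity comfortably exceeds five:

Expected exon 9 count = exon 2 count × (exon 9 to exon 2 ratio in similarly prepared carriers) ÷ 2.

Animals falling short will be typed from tissue. We will tabulate genotype against facility and age, adjusting for it where it varies independently and reporting confounding where it does not. The NNT reaction will stay available in confirmed carriers and be switched off only in deletion homozygotes.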